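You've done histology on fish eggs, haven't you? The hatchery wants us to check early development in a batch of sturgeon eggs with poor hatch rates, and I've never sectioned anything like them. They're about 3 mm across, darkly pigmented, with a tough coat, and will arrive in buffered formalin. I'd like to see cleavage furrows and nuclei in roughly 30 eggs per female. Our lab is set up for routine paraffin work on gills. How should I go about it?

I haven't done bench work myself, but the approach is to treat them like large amphibian eggs. Score all 30 for furrows under a dissecting microscope, then section five to ten per female for nuclei, more if findings vary.

Ask for samples at second to third cleavage, with fertilisation time, water temperature and a good batch for comparison. Unfertilised eggs can cleave irregularly, so furrows alone don't prove fertilisation.

Try a few spares first, as your gill schedule will probably leave soft centres:

- Fix for at least 48 hours, peel off the coat with fine forceps, and halve through the animal and vegetal poles.
- Give two hours each in 70%, 80% and 95% ethanol, then three changes of n-butanol over 24 hours, which hardens yolk less than xylene.
- Infiltrate with three 90-minute waxes at 60°C and embed cut face down.
- Cut serially at 7 to 8 µm onto charged slides, soaking the block face in water if it crumbles.
- Stain with haematoxylin and light eosin. If pigment hides nuclei, first bleach sections in 3% hydrogen peroxide for several hours or overnight.

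Early nuclei are easily missed, so search consecutive sections for yolk-free islands in the animal half before calling them absent. If paraffin keeps shattering, switch to glycol methacrylate resin.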